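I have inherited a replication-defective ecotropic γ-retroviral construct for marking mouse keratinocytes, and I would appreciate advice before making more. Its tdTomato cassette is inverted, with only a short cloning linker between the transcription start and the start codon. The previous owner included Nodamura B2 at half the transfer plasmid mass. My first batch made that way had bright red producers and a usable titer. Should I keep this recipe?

The telling detail is that only a linker separates the transcription start from tdTomato. Your producers therefore make the whole opposing transcript, as their brightness confirms, and it can anneal to vector genomes. B2 eases the resulting double-stranded RNA response, so keep it.

I would advise otherwise if that gap held a genome-sense intron with an antisense polyadenylation signal. Early termination would then prevent the duplex, and B2 could cost you titer. Your construct has no such element.

Scale up the transfer, packaging, envelope and B2 plasmids in their current proportions. Confirm that the producers turn red again, then collect the supernatant and test a dilution series on counted mouse cells. From a well below 20% positive, multiply the positive fraction by the cells seeded and divide by the milliliters of supernatant used. That gives transducing units per mL for planning the keratinocyte dose. B2 restores only part of the lost yield, so allow for more volume than a forward-facing construct would need.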